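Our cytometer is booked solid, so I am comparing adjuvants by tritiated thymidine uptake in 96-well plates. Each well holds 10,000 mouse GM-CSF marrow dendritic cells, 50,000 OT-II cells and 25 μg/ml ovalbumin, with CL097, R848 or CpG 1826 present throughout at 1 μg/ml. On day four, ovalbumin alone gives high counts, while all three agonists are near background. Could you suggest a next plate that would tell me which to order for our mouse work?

Add 40 μM L-NMMA and 10 μM indomethacin together when you seed the next plate, alongside matching wells with each drug singly and with solvent. Your agonists induce two brakes on T cells, nitric oxide and prostaglandin E2 (PGE2). L-NMMA blocks production of the first but achieves little until indomethacin blocks the second. Arrested or dead cells take up little thymidine, so your present counts cannot reveal how stimulatory the agonists are.

Keep your cell numbers, and apply those four treatments to vehicle and every agonist, both with and without ovalbumin. Add a drug-free set with 0.1 μM cognate peptide, whose stronger signal may lift the agonists far enough above background to separate them.

Make a nonradioactive twin plate. On day three or four, test its medium for nitrite with Griess reagent and for PGE2 and IFN-γ by ELISA. On day four, count live and dead CD4 cells, by fluorescence microscopy if necessary. Include the antigen-free wells, where TLR7 agonists can also cause death.

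Pulse and harvest the main plate as before. For each drug treatment, calculate:

Relative response = counts with agonist and ovalbumin ÷ counts with ovalbumin alone.

Both terms must come from the same treatment, because the drugs also boost the control. If the combination rescues poorly, use leftover nitrite and PGE2 to guide titration.

Then make two tables. One shows stimulation with both drugs present. The other shows suppression without drugs, together with mediator levels and death. The leader of the first table may disappoint in mice if it is also the strongest suppressor, although the evidence for that relationship is sparse.

Before placing a large order, immunise with the best rescued candidate and the least suppressive one, without inhibitors. Count OT-II cells around day eleven, since an early harvest can miss the difference.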